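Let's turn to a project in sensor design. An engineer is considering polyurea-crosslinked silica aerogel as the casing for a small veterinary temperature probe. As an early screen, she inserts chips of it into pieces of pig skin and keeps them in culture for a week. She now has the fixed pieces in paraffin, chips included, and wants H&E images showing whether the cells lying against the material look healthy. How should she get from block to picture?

She should pick up her sections on glass slides coated with egg albumin. Most of you would reach for Superfrost, silane or poly-L-lysine, and at the microtome all would seem well, since this aerogel survives wax processing and cuts at five micrometers. But early in staining the chip tends to let go of those slides while the skin stays behind. She would be photographing a chip-shaped hole, and the cells she cares about might be at the bottom of a jar.

With albumin, the material can stay on through H&E and under the coverslip. Why? Perhaps a stiff, porous slice barely touches a thin coating, whereas an albumin film glues it down. That explanation is untested, and the evidence for the coating itself is slim.

So she cuts spares and tries one skin section first, together with a chip that never met tissue. She looks before dewaxing and after coverslipping to confirm that both kept their aerogel. The bare chip also shows her how much color the material takes up by itself.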